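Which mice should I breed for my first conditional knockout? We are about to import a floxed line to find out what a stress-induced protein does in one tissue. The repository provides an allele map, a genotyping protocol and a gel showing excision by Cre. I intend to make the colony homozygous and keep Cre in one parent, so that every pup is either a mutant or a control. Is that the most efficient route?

Accepted answer: Keep your heterozygotes for now. An all-homozygous colony has no wild types to tell you whether your controls are normal, and an excision gel says nothing about expression. For instance, the floxed Atf4 allele MGI:4360510 appears to be null before it ever meets Cre, because the cassette damages the first splice donor. That rests on a single colony, but anyone can check a line as follows.

1. Ask the repository for DNA, tissue and any comparison with wild types, and read later users' methods.
2. Sequence across the insertions and inspect splice sites, even at noncoding exons.
3. Mate heterozygotes without Cre. About a quarter of weanlings should be homozygous, with no knockout traits.
4. Most importantly, stress homozygous and wild-type littermates, verify the stress with an independent marker, and blot your tissue. Divide homozygote by wild-type signal after correcting for background and loading.

A value near zero rules out tissue-specific work, and a partial value means always including wild types. If it is about one, the mice are healthy and Cre removes the protein, use your scheme. Most lines pass, and stock already tested this way needs no repeat.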